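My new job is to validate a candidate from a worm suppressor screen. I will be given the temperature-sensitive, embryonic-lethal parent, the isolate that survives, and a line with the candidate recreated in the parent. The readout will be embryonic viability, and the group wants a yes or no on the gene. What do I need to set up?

I can get a yes from clear rescue at the usual restrictive temperature. I can't get a no that way, because a recreated allele can barely work there even when the isolate depends on it. That is known for just one C. elegans allele, so I'll have to see whether it applies to mine.

I therefore need a second, slightly milder condition. I'll begin half a degree down, without assuming that is the best offset, and read the temperature beside the plates.

Cooling might save some parent embryos too, so the parent goes into both conditions as my baseline. Should the candidate reduce viability on its own, I'll use the product of the two single mutants' surviving fractions.

I also need to change the candidate back to wild type in the isolate. Comparing that with the untouched isolate at the usual temperature tells me whether the rescue requires it.

If only the milder plates clearly exceed baseline, I'll report a partial suppressor. If neither set does, my answer is yes when reversion removes or clearly lessens rescue, and no otherwise.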